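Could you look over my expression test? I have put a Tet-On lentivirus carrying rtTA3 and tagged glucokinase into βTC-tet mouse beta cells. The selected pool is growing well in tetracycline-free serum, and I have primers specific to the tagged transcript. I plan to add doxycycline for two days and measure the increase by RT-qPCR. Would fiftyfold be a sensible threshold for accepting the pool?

The host is what catches my eye. βTC-tet cells proliferate because the Tet-Off activator tTA drives SV40 T antigen. That activator can also bind your vector's promoter, and your serum leaves it fully active. Glucokinase is probably high already, with doxycycline merely exchanging tTA for rtTA3. Your threshold could reject a perfectly good vector.

This prediction comes from the mechanism, so test it. Give parental cells a Tet-responsive reporter without rtTA, and look for strong signal that doxycycline suppresses. Then sample your pool with and without drug at 0, 24 and 48 hours. Subtract reference Ct from transgene Ct to obtain ΔCt, and calculate induction as 2^(untreated ΔCt − treated ΔCt). Plentiful transcript with a ratio near one points to a promoter that was already running.

Count treated parental cells as well, because shutting off T antigen should arrest their growth regardless of glucokinase. If you need expression to start on a chosen day, move the gene to a cumate switch or use a beta cell line without tTA.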